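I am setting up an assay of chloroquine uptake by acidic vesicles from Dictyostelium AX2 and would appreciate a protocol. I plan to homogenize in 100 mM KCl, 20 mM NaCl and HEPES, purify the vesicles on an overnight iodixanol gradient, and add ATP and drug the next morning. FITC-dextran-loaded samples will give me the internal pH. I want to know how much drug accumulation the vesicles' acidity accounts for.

Acidic AX2 vesicles clump and lose acidity when isolated in more than about 25 mM monovalent ions. Chloroquine trapping depends on that acidity, so your buffer could make you underestimate uptake. The threshold is approximate and results differ from lab to lab, which is why this plan includes a check.

1. Change the isolation buffer. Use 20 mM HEPES/Tris pH 7.3, 210 mM sucrose, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM dithiothreitol. It yields mildly acidic vesicles. I recommend it because it has worked, without a head-to-head test against high salt behind it.
2. Drop the overnight gradient. Wash the intact cells in phosphate buffer as usual, break them in isolation buffer, and collect vesicles by rapid differential centrifugation at 4 °C.
3. Assay straight away in the low-salt buffer with 1 mM ATP, which lowers internal pH by about 0.3 units. ATP does not effectively restore acidity lost during slow iodixanol purification, and rescue after salt exposure has not been established.
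4. Leave the remaining potassium and sodium in the assay. Removing them does not improve acidity and can alter drug uptake.
5. Before the drug series, divide three batches of FITC-dextran-loaded cells between this buffer and yours. Match osmolarity, pH and timing, using the fast isolation for both.
6. Inspect for clumps, wash, and promptly measure both preparations' pH in the low-salt buffer, with and without ATP. Give each a 2 µM nigericin control to collapse the gradient. A difference will tell you that the buffer matters, but not why.

If neither preparation is more acidic than its control, sort out the isolation before adding drug. If they are similarly acidic and dispersed, you can keep your buffer for isolation. If yours consistently gives more clumps or a higher pH, adopt the sucrose buffer, then measure chloroquine uptake with and without nigericin.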